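Skimming the poly(lactic acid) work, I would have concluded that crystals grown below 100 °C are always the disordered form. That holds for pure polymer, but a plasticizer lets the ordered form grow there. Dividing the melting heat by the disordered form's smaller reference value then overstates crystallinity.

In expansion microscopy, specimens are enlarged in a swelling gel. A trypanosome's surface microtubules end up farther apart than the gel's swelling predicts, probably because structures expand according to composition, though the reference spacing could be wrong. Both calculations give one material another's numbers.

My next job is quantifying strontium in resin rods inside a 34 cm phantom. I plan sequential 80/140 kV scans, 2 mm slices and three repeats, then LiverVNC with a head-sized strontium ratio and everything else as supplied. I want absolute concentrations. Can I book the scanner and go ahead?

Not yet. The supplied size correction is my pure-polymer rule or gel factor, since it describes iodine, and strontium inherits it untested. If strontium's ratio grows less with size than iodine's, the effective ratio will be too high and I'll underreport the loading. That is only a suspicion, because the known case is calcium.

For calcium at abdomen size, the correction leaves a residue and loses about a fifth of the concentration in sequential scans, while split-filter results can saturate either way. The ratio rises with size in the former and falls in the latter, so I can't guess strontium's trend.

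I'll scan several known concentrations at 20 and 34 cm and fit low-energy against high-energy HU. Then I'll disable the iodine correction, enter the 34 cm slope and calibrate concentration at that size. After subtraction, every rod should match plain resin.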